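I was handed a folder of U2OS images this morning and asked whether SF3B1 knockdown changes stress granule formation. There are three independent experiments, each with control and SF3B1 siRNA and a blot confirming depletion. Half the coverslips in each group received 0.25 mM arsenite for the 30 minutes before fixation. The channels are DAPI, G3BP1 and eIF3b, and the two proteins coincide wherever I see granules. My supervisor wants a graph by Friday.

The usual approach is to count granule-positive cells and compare groups, and its flaw with splicing perturbations is that it can point the wrong way. That happens when nobody stresses the cells. Controls then have no granules to lose, and any G3BP1 puncta may be lookalikes, such as the madrasin ones that lack eIF3b, eIF4B and RPS6.

Here, though, both siRNA groups were challenged with arsenite. The challenged controls should be full of canonical granules, so a loss will be visible, and the eIF3b overlap fits that identity. I have no unexplained puncta to characterize, and the ordinary count will answer the question.

I will mask the file names, fix one detection threshold per experiment, and measure the percentage of positive cells and granule area in all four conditions. For statistics, I will nest the areas within the three experiments. Friday's graph will show each experiment as its own point. If the knockdown cells have fewer or smaller granules after arsenite, I will report that SF3B1 depletion impairs arsenite-induced assembly in these cells.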